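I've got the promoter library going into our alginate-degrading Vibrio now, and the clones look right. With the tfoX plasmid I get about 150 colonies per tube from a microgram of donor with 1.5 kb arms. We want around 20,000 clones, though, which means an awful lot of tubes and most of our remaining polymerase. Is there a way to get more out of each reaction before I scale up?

Yes. I'd first lengthen the arms to about 3 kb each, which often improves Vibrio transformation severalfold or more. You currently need about 135 tubes, so even a fivefold gain brings that below thirty.

Before spending polymerase, check how much of each reaction you plate. If it's only a fraction, gently pellet the whole recovery and spread it over several plates. Then try your existing donor at 100, 300 and 1,000 ng per tube. If uptake is near saturation, splitting a microgram among several tubes will give more clones for the same PCR effort.

Next, run a small duplicate comparison of the two arm lengths, with your usual DNA incubation and one twice as long. Use freshly induced cells, keep them static in sea salts during uptake, and include a no-DNA control. Try twice the cell input too. Choose by total colonies per microgram, since DNA is your limiting resource, and check that the yield holds before moving to larger volumes.

Meanwhile, clone qstR downstream of tfoX in the same inducible operon. Uptake genes such as comEA and comEC also need this second regulator, which can be limiting in weak transformers. The gain depends on the strain and could be a hundredfold or nothing, so compare it with tfoX alone using equal donor amounts before scaling up.

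If that isn't enough, donor degradation may be limiting. Deleting the extracellular nuclease gene dns helps in some Vibrio, and losing the exonucleases RecJ and ExoVII allows much shorter arms in V. cholerae. That strain building is mainly worthwhile if you'll make more libraries. To save polymerase, you could instead clone the library between the arms in an E. coli plasmid and cut out the donor from a midiprep, though cloning can skew representation.

Keep recovery to an hour or two, because longer outgrowth adds siblings rather than independent clones. Pool several low-cycle PCRs to limit bias, and sequence the promoter region from the pooled colonies before screening. If 20,000 is your number of distinct variants, you'll need about 60,000 independent clones for 95% coverage, assuming an even library.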